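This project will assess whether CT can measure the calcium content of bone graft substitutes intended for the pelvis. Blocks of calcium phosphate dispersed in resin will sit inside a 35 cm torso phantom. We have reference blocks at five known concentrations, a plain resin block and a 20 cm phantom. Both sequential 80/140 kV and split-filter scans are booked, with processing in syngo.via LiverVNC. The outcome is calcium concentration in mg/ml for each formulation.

All primary analyses will run with the iodine beam-hardening correction disabled. That feature assumes the entered ratio describes iodine in a head and rescales it for the object scanned. Calcium's ratio varies less with size, so the adjustment overshoots. In a torso, it would be expected to leave calcium in sequential virtual non-contrast images and lose around a fifth of the concentration. Split-filter values could be driven to the top or bottom of the scale.

1. We will scan the reference blocks and plain resin in both phantoms with both techniques.
2. For each combination, we will plot mean low-energy HU against mean high-energy HU and take the fitted slope as the ratio R.
3. We will record how R changes with diameter before making any prediction of bias. It may go up for sequential scans and down for split-filter scans. The approximate relation is calculated/true concentration = (R_true − 1)/(R_effective − 1), where R_effective is the value the software actually uses. An inflated value gives low readings, and a value near one gives unstable readings.
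4. We will enter the slope for the matching size and technique, confirm that the correction is off, and choose fat and resin as basis materials. The small phantom's slope will never be applied to the torso, as that causes errors even without the correction.
5. For each combination, we will fit enhancement = a × concentration + b. Test blocks will be assigned (enhancement − b)/a.
6. We will subtract plain resin's virtual non-contrast value from that of each reference. Residuals that increase with loading indicate an excessive R, and those that decrease indicate an insufficient R. Either finding will prompt a refit and recalibration.

Extra dose and iterative reconstruction will not be used as remedies, since they barely move the means. Evidence across scanners and materials is thin, so we will also process the references with the correction enabled to establish its local effect.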